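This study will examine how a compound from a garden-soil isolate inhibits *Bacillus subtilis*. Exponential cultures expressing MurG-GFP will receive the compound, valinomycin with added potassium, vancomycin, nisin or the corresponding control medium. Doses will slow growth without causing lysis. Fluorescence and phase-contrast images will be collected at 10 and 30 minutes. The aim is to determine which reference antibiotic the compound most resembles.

Large MurG foci form both after lipid II binding and after valinomycin depolarization, which clusters the fluid domains carrying the protein. Counting them would therefore not separate the treatments. We will classify phase-dark cells by their residual fluorescence: retained small foci as valinomycin-like, absent small foci as vancomycin-like, and cytosolic displacement as nisin-like. We will prioritize the earlier images because small foci decline with prolonged depolarization. Since each pattern derives from a single drug, assignments will remain provisional until tested with DiSC3(5), GFP-MinD and the motion of unclustered, membrane-bound GFP-MreB.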